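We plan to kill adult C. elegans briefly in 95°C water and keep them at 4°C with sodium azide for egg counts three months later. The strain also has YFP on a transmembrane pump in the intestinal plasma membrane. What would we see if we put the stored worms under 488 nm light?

Most people would fear microbial overgrowth, but cold azide covers that.

More interesting is that you'd be seeking a molecular signal in material processed for something else. Such samples are easily underrated, because the bit being detected can be far hardier than the organism. Spiders left for years in strong ethanol can still yield sequenceable RNA, probably because dehydration slows its decay.

Here the hardy bit is likely to be the anchored YFP, and assuming it was cooked would waste a usable collection.

Expect visible membranes with less background than in life. For unknown reasons, brief 95°C fixation nearly eliminates gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally retain brightness and location. Signal changes only slightly over six months in your storage conditions.

Before making the collection, try exposures from a few seconds to a minute, without levamisole, and keep the shortest that clears the granules. Check against live siblings that day at identical settings. The lumen will be rounded, and soluble, peripheral membrane, nuclear interior or mitochondrial tags would need live imaging.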